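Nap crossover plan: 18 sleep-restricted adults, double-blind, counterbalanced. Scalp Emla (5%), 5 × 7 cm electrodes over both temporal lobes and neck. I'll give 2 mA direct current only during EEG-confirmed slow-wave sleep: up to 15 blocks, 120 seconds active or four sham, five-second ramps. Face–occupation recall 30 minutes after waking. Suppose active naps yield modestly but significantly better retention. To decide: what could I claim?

I could claim that this stimulation, delivered during slow-wave sleep, modestly improved face–occupation retention relative to sham in sleep-restricted adults. Each participant is their own control, and counterbalancing covers order and practice effects.

Could skin sensations reveal the active nap and raise expectations? Participants would have to notice a difference, interpret it correctly and then remember more because of it. That is unlikely when current flows only during deep sleep, the scalp is anaesthetised and both sessions include ramps. Any lingering tingling should also be blunted by Emla, and both naps involve the same cream and electrodes. I can reasonably attribute the benefit to stimulation.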